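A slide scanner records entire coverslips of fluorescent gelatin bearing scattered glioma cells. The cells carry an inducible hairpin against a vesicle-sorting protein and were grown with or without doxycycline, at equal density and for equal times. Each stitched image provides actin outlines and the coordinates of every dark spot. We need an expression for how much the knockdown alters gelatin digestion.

Spots arise under cells and, through protease released on vesicles, between them. Thus total spots = nL + aD, where n counts degrading cells and a is cell-free area. D can change much more than L, so the total can understate its response and under-cell counts omit it.

Solve each term separately: L = inside spots ÷ n, and D = outside spots ÷ a.

Moving cells also contribute to D by leaving footprints. Track both conditions on the same gelatin. If the condition with higher D is no faster, greater travel is an unlikely explanation, although stronger footprint formation remains possible.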